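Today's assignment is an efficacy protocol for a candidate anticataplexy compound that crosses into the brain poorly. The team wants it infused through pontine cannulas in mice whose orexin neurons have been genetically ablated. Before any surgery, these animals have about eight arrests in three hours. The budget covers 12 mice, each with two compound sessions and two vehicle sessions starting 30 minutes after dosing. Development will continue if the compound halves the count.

My first concern is whether there will be any arrests left to treat. Implanting the pons and infusing just before recording can leave only about a twentieth of them. I could keep eight as the control figure for intraperitoneal dosing, but here even a two-thirds discount would be optimistic.

I will assume 5%, which is 0.4 per session, and expect most vehicle sessions to be empty. Summed over two sessions, the vehicle count per mouse, m, is 0.8. At 2% and 10%, it is 0.32 and 1.6.

The crossover approximation for 80% power at two-sided 5% is n = 7.85 × [1/m + 1/(Rm)] / (ln R)². With the rate ratio R at 0.5, I get 62 mice, or 154 and 31 at the extremes. Twelve falls short in every case, and we could end up discarding a useful compound.

These percentages are uncertain even for receptor knockouts, and I am carrying them into another model. I will therefore request a pilot with recordings before surgery, after recovery without dosing, and after vehicle, so I can tell implant effects from infusion effects.

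If counts collapse, raising them comes first. I can try a longer recovery, handling habituation, infusion from outside the cage or palatable food, none of which is established as a fix. I cannot count on a wheel to protect the rate. Once the procedure is settled, I will put its measured count into the formula and check by negative binomial simulation, since session variability will cost more animals.

Each implanted mouse will then receive compound and vehicle in random order at intervals of four or five days. I will analyze duration apart from frequency. With roughly exponential durations, relative standard error is near 1/√N, so ten control arrests give about 30% and cannot demonstrate unchanged length.

My report will show preoperative counts, plus wheel running and inactivity to catch general effects such as sedation. Efficacy will be judged against vehicle, because a fall from the preoperative rate could happen with no drug at all.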